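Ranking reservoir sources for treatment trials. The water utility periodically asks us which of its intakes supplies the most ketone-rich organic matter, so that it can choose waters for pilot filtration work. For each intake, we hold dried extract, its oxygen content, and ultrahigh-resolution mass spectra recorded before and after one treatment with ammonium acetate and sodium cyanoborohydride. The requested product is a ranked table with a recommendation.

The usual approach ranks samples by nitrogen-containing signal after one generous dose, which wrongly assumes that labeling levels off. Excess reagent can halve that signal and push a ketone-rich source down the table.

1. Convert existing doses to equivalents per oxygen, because equal masses of sample need not receive equal effective doses. Oxygen in millimoles is sample milligrams times oxygen mass fraction, divided by 16.
2. React each source for 48 hours at ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10, with replicate reagent-free controls. The optimum is poorly established across materials.
3. Evaporate, acidify to pH 2 and extract, using a hood because hydrogen cyanide can evolve.
4. Select the dose that maximizes both nitrogen-containing signal and extracted nitrogen, since spectra alone cannot distinguish overdosing from underdosing.
5. Count products gaining 1.0316 Da per ketone that stand clearly above the controls. Keep reaction times equal, because longer reactions raise conversion but lose carbon.
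6. Report approximate lower bounds, and leave close sources unranked, because conversion is incomplete and aldehydes also react.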